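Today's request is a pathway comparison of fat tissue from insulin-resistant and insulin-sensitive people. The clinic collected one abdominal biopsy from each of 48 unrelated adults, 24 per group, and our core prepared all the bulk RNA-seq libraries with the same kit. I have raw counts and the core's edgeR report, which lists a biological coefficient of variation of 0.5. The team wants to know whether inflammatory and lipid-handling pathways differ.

Is there any reason to avoid shuffling labels? That produces false enrichment when replicates are so alike, as cultures of one line can be, that signal-to-noise scores climb with read count and a few abundant genes carry whole sets. These samples come from unrelated people, though, and squaring 0.5 gives a dispersion of 0.25, comfortably above 0.1. At that level, scores stop depending on abundance after a few tens of reads. I will normalize the counts and run ordinary GSEA with phenotype permutation.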